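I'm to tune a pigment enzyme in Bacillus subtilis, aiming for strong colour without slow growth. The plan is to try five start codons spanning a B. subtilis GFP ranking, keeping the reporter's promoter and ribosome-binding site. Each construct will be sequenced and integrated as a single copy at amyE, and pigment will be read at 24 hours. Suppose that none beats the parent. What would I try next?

Most people would suspect uneven copy number, but single copies at one locus dispose of that.

What bothers me is that my scale was established on a different subject. A borrowed scale assumes that the new subject responds like the old, and can hide real differences. Scoring sleep from gaps in infrared beam breaks works in lean mice, yet can miss the extra sleep of obese ones, possibly because wider bodies trip the beams more easily. Trying nearby time cutoffs doesn't rescue it.

GFP may be my lean mouse, and trying the next few codons in its ranking may be just as futile. My five might never have covered the useful range, and I'd wrongly decide that tuning this enzyme achieves nothing.

In E. coli, start codons can change strength severalfold and trade places from gene to gene, despite matching upstream DNA. For Bacillus that's only my suspicion. Measuring enzyme protein in the five strains should show whether the ranking holds. Unless it does, I'll randomize all three bases of this gene's start, check the pool by sequencing, and screen about 100 colonies against the parent for pigment and biomass. Many may be inactive, but if three codons would do, I have a 99% chance of catching one. I'll sequence, rebuild and retest the best, however odd their codons look.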